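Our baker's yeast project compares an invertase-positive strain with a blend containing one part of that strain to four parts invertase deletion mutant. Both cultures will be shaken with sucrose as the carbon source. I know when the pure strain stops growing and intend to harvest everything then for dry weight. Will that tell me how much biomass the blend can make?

No, because that harvest could confuse slow growth with low yield. Your non-producer fraction, mutant cells divided by all cells, is 0.8. That can halt measurable growth in Bacillus on protein, even across a membrane, but results vary among labs and organisms. Some fungal mixtures catch up with or outyield pure producers.

Check your yeast at fractions of 0, 0.2, 0.5 and 0.8, each at low, medium and high sucrose. Track every flask to its own plateau, then weigh it. Include glucose controls, where invertase is unnecessary.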